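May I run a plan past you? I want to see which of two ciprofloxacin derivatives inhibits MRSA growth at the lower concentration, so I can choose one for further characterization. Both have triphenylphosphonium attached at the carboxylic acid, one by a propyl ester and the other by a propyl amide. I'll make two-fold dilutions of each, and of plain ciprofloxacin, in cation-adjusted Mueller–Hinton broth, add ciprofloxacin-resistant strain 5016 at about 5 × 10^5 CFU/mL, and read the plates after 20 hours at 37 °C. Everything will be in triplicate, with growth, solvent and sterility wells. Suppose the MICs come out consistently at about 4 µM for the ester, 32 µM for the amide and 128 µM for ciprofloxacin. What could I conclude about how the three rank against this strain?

What catches my eye is the triphenylphosphonium group, because lipophilic cations accumulate in bacteria and can disturb their membranes. Could some of the activity come from the tag? Possibly, although simple short-chain phosphonium salts are much weaker than the long-chain ones. Both derivatives also carry the same tag on the same length of linker, so its mere presence doesn't explain an eight-fold gap between them. More importantly, you're asking which compound stops growth at the lower concentration. The tag is part of each compound, and any membrane effect rightly counts towards its MIC. It would bear on a claim about gyrase inhibition or improved ciprofloxacin delivery, but it can't change this ranking.

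Are the gaps big enough, then? Broth microdilution is normally reproducible to about one two-fold step. Your ester is three steps below the amide and five below ciprofloxacin, and the amide is two steps below ciprofloxacin. With consistent triplicates and control wells behaving properly, those are credible differences. You're also comparing molar concentrations, so the greater mass of the conjugates doesn't distort things.

I'd conclude that against strain 5016 under these conditions, the ester is the most potent, the amide is second and ciprofloxacin is last. The ester is about eight times as potent as the amide and 32 times as potent as ciprofloxacin, while the amide is about four times as potent as ciprofloxacin. Take the ester forward.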